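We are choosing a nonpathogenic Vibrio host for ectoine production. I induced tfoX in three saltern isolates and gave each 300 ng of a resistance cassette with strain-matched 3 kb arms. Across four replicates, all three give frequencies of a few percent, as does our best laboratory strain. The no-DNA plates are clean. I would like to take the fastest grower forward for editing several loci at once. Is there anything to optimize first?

All three isolates already match your best strain with tfoX alone, so go ahead with the fastest grower.

A tfoX screen can mislead when an isolate gives only rare transformants. DNA uptake and integration also need the regulator QstR, and a shortage can hide a good host until tfoX and qstR are expressed together. Frequencies of a few percent show that your cells have enough, so keep your present plasmid.

1. Confirm integration by PCR in several resistant colonies.
2. Repeat your usual induction, adding the selected cassette together with a donor for one unselected edit.
3. Select for the cassette, and divide resistant colonies by viable cells, correcting for dilution, to check that the frequency holds.
4. Genotype about 48 resistant colonies at the unselected locus. Divide the number edited by the number tested to obtain the co-transformation frequency.

Use that fraction to plan your screening, because success with one marker does not establish multiplex performance. If the workload is manageable, start on the ectoine edits.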